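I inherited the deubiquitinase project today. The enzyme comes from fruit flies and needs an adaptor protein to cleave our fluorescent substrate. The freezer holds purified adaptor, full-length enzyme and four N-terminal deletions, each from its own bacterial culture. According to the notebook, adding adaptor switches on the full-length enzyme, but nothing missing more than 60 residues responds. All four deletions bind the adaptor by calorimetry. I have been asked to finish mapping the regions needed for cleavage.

My first impulse is to draw a boundary at residue 60. But every one of these enzymes was made with no adaptor present. If the adaptor shields a sticky surface, the intact enzyme might recover from that exposure by recruiting it through the N-terminal tail, while a deletion might never recover. I would see just this pattern, binding included. Repeating the full-length control cannot settle it. I have to co-express the deletions themselves with the adaptor.

I will put all five constructs on plasmids compatible with the adaptor plasmid, tagging the C-terminus because I am cutting the other end. I will capture through that tag, gel filter and throw out aggregates. If I get mixed stoichiometries, I will resolve them by ion exchange and try to get masses by light scattering.

I need a calibrated gel of both proteins so that I can match enzyme concentrations. Weak complexes may fall apart in the dilute assay, so I will add adaptor until the rate stops rising. The same plate will carry each enzyme purified alone, with and without saturating adaptor. Adaptor alone and a co-expressed dead active-site mutant will reveal any contaminating protease.

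For each route, I will divide the initial rate per enzyme by that route's full-length value. Anything active gets a substrate titration.

If a deletion works both ways, I will call the region dispensable in vitro. If it works only when co-expressed, the region probably helps assembly or recovery, and catalysis does not need it. If it fails both ways despite forming a soluble, unaggregated complex, the requirement is probably real. If no adaptor comes along, I will look at binding or folding.

The chaperone explanation has little direct support, so I will check whether zero to two equivalents of adaptor progressively delay the rise in scattering during slow heating. An unrelated protein should not. Any rescue may be partial, and flies may still need the tail.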